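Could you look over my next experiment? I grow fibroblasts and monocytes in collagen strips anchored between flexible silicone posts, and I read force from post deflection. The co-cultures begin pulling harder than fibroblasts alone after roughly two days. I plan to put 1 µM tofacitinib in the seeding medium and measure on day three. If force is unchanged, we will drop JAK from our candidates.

You could discard JAK wrongly. Tofacitinib given at seeding can spare contraction that a dose at 24 h would largely prevent, although TGF-β blockade works the other way around. Run vehicle, seeding-dose and delayed-dose strips from each donor. Keep the delayed strips drug-free until 24 h, then spike their existing medium to 1 µM before force rises. Make their day-three force against vehicle your main comparison. Redosing from seeding may not be equivalent. This timing is provisional, so try other additions within the lag and confirm phospho-STAT3 suppression before dropping JAK.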